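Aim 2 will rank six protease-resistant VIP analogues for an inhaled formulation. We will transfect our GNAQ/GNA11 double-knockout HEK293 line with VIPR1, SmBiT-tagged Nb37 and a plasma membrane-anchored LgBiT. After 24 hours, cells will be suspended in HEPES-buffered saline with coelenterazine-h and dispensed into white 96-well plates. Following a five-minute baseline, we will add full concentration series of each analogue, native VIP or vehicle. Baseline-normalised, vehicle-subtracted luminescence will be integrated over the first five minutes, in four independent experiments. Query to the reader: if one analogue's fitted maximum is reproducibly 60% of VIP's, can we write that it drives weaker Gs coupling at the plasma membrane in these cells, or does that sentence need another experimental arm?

I need to be clear about what produces the light. Nb37 recognises the open, nucleotide-free form of Gαs that arises during receptor-driven activation, and the anchored LgBiT reports its arrival at the plasma membrane. That is close to the event named in the sentence, with little of the amplification that lets a partial agonist look full in a cAMP assay. Competition from Gq or G11 could complicate a VIPR1 comparison, but this line lacks both.

Could the lower maximum just reflect lower potency or peptide loss? With full concentration series, weaker affinity or adsorption to plastic should shift the curve sideways while leaving its plateau intact. Degradation over five minutes in buffer should be slight, and would if anything penalise native VIP. Differences in transfection, cell number and substrate decay also seem unlikely to single out one analogue, since the ligands share a cell suspension and the signals are corrected against baseline and vehicle.

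Timing gives me a little more pause. A slowly binding analogue could lose area in an early integral, though that lag shrinks at the saturating concentrations that define the maximum. Faster desensitisation or internalisation could also lower the signal. But either would still mean less Gs activation at the surface during the measured window, and the sentence offers no mechanism. An endosomal sensor or trafficking blockade would address why the response is smaller, or what happens elsewhere.

I also wonder about Nb37 stabilising the state it detects, and about receptor overexpression. Both could affect the exact percentage, but they apply to every ligand, and the claim is already confined to these cells.

I would write the sentence without another arm: in these cells, the analogue drives weaker Gs coupling at the plasma membrane, reaching 60% of VIP's maximum as measured by Nb37 recruitment over the first five minutes. I am confident the design supports that.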